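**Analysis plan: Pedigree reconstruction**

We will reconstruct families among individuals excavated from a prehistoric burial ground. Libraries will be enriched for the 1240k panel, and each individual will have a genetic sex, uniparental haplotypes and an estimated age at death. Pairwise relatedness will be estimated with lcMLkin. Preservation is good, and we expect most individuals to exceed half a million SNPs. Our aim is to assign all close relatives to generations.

All first-degree assignments will remain provisional until sharing has been examined along the chromosomes, however distinct the clusters. Overestimation of k0, the genomic fraction lacking identity by descent, can move parent–offspring pairs into the sibling cluster despite good coverage. Its frequency is unknown, so we will log every reassignment.

Individuals exceeding about 500,000 SNPs will be imputed separately with GLIMPSE. Using ancIBD, we will plot number against summed length for segments above 12 cM. Near-complete sharing in few segments will support parenthood, and more fragmented sharing of about 75% will support siblingship.

We will also profile pseudo-haploid mismatch rates against the unrelated mean, b. Windows will expand from 1 Mb until sqrt(p(1−p)/n) lies well below 0.25b, where p is the rate and n the SNP count. A uniform 0.75b will support parenthood, and extended tracts at 0.5b, 0.75b and b will support siblingship, with secure pairs serving as references.

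Concordant checks will override k0. Discordant or sparse results will remain unresolved. Completed trees will be checked against all pairwise sharing and runs of homozygosity.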